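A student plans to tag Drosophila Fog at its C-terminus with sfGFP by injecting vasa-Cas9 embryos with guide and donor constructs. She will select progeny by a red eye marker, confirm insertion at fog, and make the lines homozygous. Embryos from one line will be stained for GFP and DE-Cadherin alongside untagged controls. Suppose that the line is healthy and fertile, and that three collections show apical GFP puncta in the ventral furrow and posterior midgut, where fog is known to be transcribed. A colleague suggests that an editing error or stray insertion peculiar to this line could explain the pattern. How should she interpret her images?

She should read the images as showing tagged Fog in apical puncta in the ventral furrow and posterior midgut, provided the untagged controls lack that signal.

Could a fault peculiar to this line produce the pattern? A stray donor copy would have to be expressed in the very tissues that transcribe fog and make a protein that collects in apical puncta. GFP captured by an unrelated gene would be very unlikely to do both, whereas the confirmed insertion at fog explains both directly. An editing error that seriously disrupted the protein is also unlikely, because fog is essential for gastrulation and these flies are healthy and fertile with only the tagged allele. Apical puncta also fit a secreted signal that drives apical constriction in these cells.

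The three collections establish that the staining is reproducible, while the confirmed locus, normal development and matching tissue pattern answer the colleague's suggestion. She can report this as the distribution of Fog-sfGFP expressed from its own locus, stating that one line was imaged.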